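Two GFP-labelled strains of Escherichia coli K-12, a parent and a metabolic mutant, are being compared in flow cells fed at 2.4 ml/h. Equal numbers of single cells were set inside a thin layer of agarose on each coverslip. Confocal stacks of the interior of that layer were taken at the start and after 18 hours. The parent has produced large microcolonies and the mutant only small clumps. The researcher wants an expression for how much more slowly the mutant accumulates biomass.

Start from what a stack records. On a bare coverslip, measured volume is V = A + L, where A is attached material and L is loose material that gentle flow has failed to remove. The strain ratio is then (Aₘ + Lₘ)/(Aₚ + Lₚ), with m for mutant and p for parent. When Lₘ rivals Aₘ, this understates an attachment defect, and every channel needs the same faster flush before imaging.

Here the cells were set inside agarose, and only its interior was imaged. Drifting cells cannot settle into that volume, and each clump grew where its founder was trapped. There is no L to remove and no claim about attachment, so the ordinary calculation holds.

Segment all stacks by the same procedure and sum the cell volume in each field. Exponential growth gives V(t) = V(0)exp(kt), so the average specific rate is k = ln[V(18 h)/V(0)]/(18 h). Average k within each channel, and report kₘ/kₚ with its uncertainty across independent cultures. If growth slowed along the way, k remains an average over the interval.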